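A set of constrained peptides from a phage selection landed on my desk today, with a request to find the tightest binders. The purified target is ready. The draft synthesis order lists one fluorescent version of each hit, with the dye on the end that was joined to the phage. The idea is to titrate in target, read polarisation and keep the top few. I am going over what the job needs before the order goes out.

What would I conclude from a weak curve? Only that this particular conjugate binds weakly. My instinct is to trust the fusion end, but a dye is chemically unlike a protein, and multivalent display may have masked a cost of attachment. A nanomolar peptide could read as micromolar, and would do so in every replicate. I cannot say how common that is, because the evidence is slight.

So I am changing the order to three forms per hit: unlabelled, N-labelled and C-labelled, with short spacers and everything else identical. If purchasing objects, I will give up one labelled form and keep the unlabelled one.

I will titrate target into about 1 nM of each conjugate and treat a gap well beyond replicate scatter as a sign of interference. The ranking itself will come from the unlabelled peptides, by surface plasmon resonance or by tracer competition fitted with the full equilibrium. If competition values crowd around the target concentration, I will need the surface measurement to separate them. No hit gets discarded on one labelled result.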